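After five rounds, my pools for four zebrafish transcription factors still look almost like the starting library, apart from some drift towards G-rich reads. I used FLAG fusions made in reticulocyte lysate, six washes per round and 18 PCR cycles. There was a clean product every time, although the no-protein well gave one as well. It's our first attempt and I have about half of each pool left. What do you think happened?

Most likely, background DNA was carried through each round and swamped any specific binding. Four failures together suggest a shared problem, and the G-rich drift fits bead, lysate or PCR bias. A band in the no-protein well is common after 18 cycles, so your clean products don't show that selection worked.

I'd consider these causes, in order:

- There may have been too little active protein on the beads. Run an anti-FLAG western on the lysate, unbound fraction and beads. If expression is poor, check the promoter and Kozak sequence or try wheat germ extract. If capture is poor, check the beads and avoid high DTT, which damages the antibody.
- Nonspecific retention may be too high. Six washes should be enough, but block with BSA, include 0.05% Tween 20 and about 5 ng/µl poly(dI-dC), and move the beads to a fresh well for the last wash. Keep salt around 50 to 100 mM, and supply zinc without EDTA for zinc fingers.
- The pools may be overamplified. Past the plateau, random inserts reanneal as mismatched duplexes, destroying double-stranded sites and favouring G-rich single-stranded structures. Choose cycle numbers by qPCR, often 10 to 14, or finish with one cycle using fresh primers and polymerase.
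- Old PCR product may be contaminating the wells. A water-only PCR will check the reagents. If it is positive, replace them and set up away from amplified DNA.

The quickest test is the western plus one selection round with a reliable control factor, using library spiked with its known site. Measure recovery of that site by qPCR against unprogrammed lysate. Tenfold or better enrichment would clear the basic method, whereas none points to capture or binding conditions.

Keep your remaining pools, and compare 8-mer counts across rounds, looking for the human orthologues' motifs. If one is rising, give that pool two more rounds under improved conditions. Otherwise, restart from fresh library with the control alongside, and sequence after round three.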